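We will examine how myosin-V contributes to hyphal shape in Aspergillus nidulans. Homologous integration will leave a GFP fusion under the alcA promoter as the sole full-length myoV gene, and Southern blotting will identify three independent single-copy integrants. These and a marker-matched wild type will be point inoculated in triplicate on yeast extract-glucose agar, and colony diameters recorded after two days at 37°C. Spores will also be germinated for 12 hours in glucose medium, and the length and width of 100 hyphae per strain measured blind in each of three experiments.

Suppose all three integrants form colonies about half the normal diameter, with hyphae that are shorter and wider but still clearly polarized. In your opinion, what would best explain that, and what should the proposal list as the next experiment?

Glucose represses alcA, so both of your assays examine cells depleted of myosin-V. Promoter shutoff works best in cells that grow enough to dilute their existing protein, whereas spores made on permissive medium may bring some with them. Carryover could soften the phenotype at 12 hours, but it should be negligible at the edge of a two-day colony. Slight promoter leakage could persist, so you cannot yet equate these strains with a null. Neither effect would create the growth defect.

A harmful GFP tag or an unrelated mutation is also a weak explanation. Little fusion protein is made on glucose, and three independent integrants are unlikely to share an accidental mutation.

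The remaining polarity makes sense for this organism. Budding yeast depends heavily on myosin-V to deliver secretory vesicles, but Aspergillus hyphae also carry them towards the tip on microtubules using kinesins. Losing the actin-based motor should make delivery slower and less focused, giving shorter, wider hyphae that still have a growth axis.

The best explanation is therefore that myosin-V is needed for efficient, focused tip growth, while microtubule transport sustains polarity when it is depleted. I would list a test of that overlap next. Germinate the integrants and wild type in glucose and in glycerol, each with benomyl or vehicle, and score germ tube emergence and shape. I expect benomyl-treated wild type to form short germ tubes, depleted cells given benomyl to swell with little or no polarization, and glycerol to restore wild-type behaviour. Confirm depletion with a GFP blot, and add a deletion strain if you want to claim that myosin-V is dispensable for polarity.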